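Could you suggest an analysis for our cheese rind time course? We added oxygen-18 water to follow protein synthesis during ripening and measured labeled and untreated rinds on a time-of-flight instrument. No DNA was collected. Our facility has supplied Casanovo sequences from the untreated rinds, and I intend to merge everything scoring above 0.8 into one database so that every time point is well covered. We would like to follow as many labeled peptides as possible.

Start by raising that threshold to 0.99. On any instrument, a loose list admits misread sequences that weigh the same as the real ones and may fit their spectra better. They take those matches, pass decoy filtering, and leave gaps that no later cleanup fills. A smaller database can therefore give you more correct labeled peptides. The best threshold for your instrument is uncertain, so build databases at several values and search each afresh. Keep the one with the most labeled peptides that appear in two or more samples and match plausible rind organisms.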